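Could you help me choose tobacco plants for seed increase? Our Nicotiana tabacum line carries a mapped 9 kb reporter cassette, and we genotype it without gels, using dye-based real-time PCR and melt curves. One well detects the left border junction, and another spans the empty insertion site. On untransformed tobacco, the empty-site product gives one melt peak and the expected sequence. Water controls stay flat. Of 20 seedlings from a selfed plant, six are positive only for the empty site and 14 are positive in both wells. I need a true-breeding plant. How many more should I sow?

An empty-site signal arises whenever the primers find something they can amplify. In wild types and hemizygotes, the perfectly matched target outcompetes related sequences. In homozygotes, the cassette makes both target copies too long to amplify, so the primers may copy the homeolog in tobacco's other subgenome. That product can have the same length and nearly the same melt peak, and neither of your controls would expose it. You may already have the plant you need, so do the following before sowing more.

1. Check the segregation. With disomic inheritance, a third of carriers should be homozygous. The chance of none among n carriers is (2/3)^n, or about 0.3% for your 14.
2. Align the site with its homeolog and any paralogs. Check that the primers end on distinguishing bases and that diagnostic differences lie between them.
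3. Sequence the empty-site product from the double-positive seedlings themselves. This is the decisive step. Compare the reads with each related copy and with the genomic part of the junction product. Target sequence supports hemizygosity, whereas consistent homeolog bases indicate a probable homozygote.
4. If the products are off target, redesign the primers with more 3' mismatches to the homeolog, widening the interval if needed. Confirm that suspected homozygotes lose the signal while hemizygous siblings keep it. Include one homozygote as a negative control on future plates.
5. Try to amplify the right junction too. If the empty-site products are on target and homozygotes remain absent, suspect an abnormal insertion, especially if a junction fails. A lethal deletion or rearrangement is plausible but unproven. Prefer another line, and do not assume Mendelian ratios for this one.
6. Before bulking seed, self your chosen plant and run the junction assay on about 16 unselected offspring. A homozygote gives no negatives, while a normal hemizygote gives at least one 99% of the time. Antibiotic resistance cannot substitute if other insertions may be present.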